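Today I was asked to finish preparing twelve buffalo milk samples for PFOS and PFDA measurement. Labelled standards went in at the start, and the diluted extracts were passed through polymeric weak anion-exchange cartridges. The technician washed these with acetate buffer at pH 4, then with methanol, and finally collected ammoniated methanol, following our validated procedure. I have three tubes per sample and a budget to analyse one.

My first thought is to send the ammoniated methanol, but could the organic wash already have taken the analytes? That is a real concern with amine-coated magnetite, Fe3O4-PSA, from which solvent alone can release long-chain PFAS. With those particles, an acetone wash is the fraction to analyse.

These extracts went through weak anion-exchange cartridges, though. After the acidic buffer, the sorbent is positively charged and holds PFOS and PFDA as anions while methanol removes neutral material. Ammonia then neutralises the sorbent and lets them go. The technician used the cartridges exactly as intended, so I have no reason to change fractions or pay for the washes.

I will concentrate the ammoniated methanol under nitrogen, make it up to the volume in our procedure, and transfer it to polypropylene vials without PTFE liners. The usual procedural blank and spiked control will go in the same box. When the results return, I will apply our normal acceptance limits and report the twelve samples.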